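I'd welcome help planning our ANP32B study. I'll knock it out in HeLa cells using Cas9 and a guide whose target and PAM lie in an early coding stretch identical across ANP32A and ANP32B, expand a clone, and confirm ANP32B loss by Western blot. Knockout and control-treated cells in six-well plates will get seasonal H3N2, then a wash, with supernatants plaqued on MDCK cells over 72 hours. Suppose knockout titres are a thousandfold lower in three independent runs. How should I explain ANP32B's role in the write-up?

Because the target and PAM are identical in both genes, Cas9 will cut ANP32A as well as ANP32B. A clone edited efficiently enough to lose ANP32B has very likely lost ANP32A too, and an ANP32B blot won't reveal that.

This matters because the two proteins are largely redundant in supporting influenza A polymerase in human cells. Losing either alone usually has little effect, whereas losing both cripples replication. A thousandfold drop is therefore what you would expect from a double knockout, and three runs with the same clone cannot separate the two genes' contributions.

Sequence both loci and blot with an ANP32A-specific antibody. Then make single knockouts with paralogue-specific guides, and add each protein back separately to the original clone using guide-resistant constructs. I would expect near-normal titres in the single knockouts and substantial rescue by either protein.

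You shouldn't write that ANP32B alone is required. If those checks agree, write that ANP32A and ANP32B redundantly support H3N2 replication, and that their combined loss lowers titres about a thousandfold.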